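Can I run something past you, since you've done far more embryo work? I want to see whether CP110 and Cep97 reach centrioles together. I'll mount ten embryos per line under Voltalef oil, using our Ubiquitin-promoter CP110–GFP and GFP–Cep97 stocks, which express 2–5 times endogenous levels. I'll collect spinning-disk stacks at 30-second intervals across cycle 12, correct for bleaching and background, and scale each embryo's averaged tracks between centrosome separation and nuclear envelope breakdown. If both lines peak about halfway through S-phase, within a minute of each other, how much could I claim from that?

Nuclei in the syncytial embryo cycle almost in synchrony, so averaging many centrioles gives a clean curve, and your two landmarks put different embryos on a common clock. Both proteins sit at the centriole's distal end, so after background subtraction you're following how that site fills and empties.

Could two to five times the normal protein be creating the pattern? It could raise the background or the amount bound, but the supply should barely change over an interphase of roughly ten minutes. A rise and fall within that window needs regulation of binding, which the cell cycle provides. Saturating the sites would tend to flatten the curves, so clear peaks would argue against that. I wouldn't expect this modest excess to manufacture matching peaks.

So you could claim that tagged CP110 and Cep97 are recruited with closely similar timing, peaking in mid S-phase of cycle 12, consistent with coordinated recruitment. Give each line's mean peak time and the confidence interval for their difference, with embryos as replicates. Arriving as one physical complex would be a separate claim, which timing can't establish.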